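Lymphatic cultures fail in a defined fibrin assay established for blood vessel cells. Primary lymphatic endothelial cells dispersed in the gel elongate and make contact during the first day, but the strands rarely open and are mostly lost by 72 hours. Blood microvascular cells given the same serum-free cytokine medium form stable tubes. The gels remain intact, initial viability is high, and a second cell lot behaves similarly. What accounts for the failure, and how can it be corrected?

The likeliest explanation is that cytokines sufficient for blood endothelium leave lymphatic cells as unstable cords, possibly through excess contractility and regression signaling. Intact gels, good initial viability and two matching lots argue against fibrinolysis or defective cells. The possible causes, in order, are:

1. The cords regress before opening. Keep the cytokines and, from the first feed, add 10 µM forskolin and 100 µM IBMX to raise cyclic AMP, 10 µM SB239063 to inhibit p38, and 10 µM tubacin to inhibit the tubulin deacetylase HDAC6. Renew everything at 48 hours. With IL-3, SCF, SDF-1α, FGF-2 and insulin as the base, expect open networks in 48 to 72 hours without VEGF-C, although the recipe is not widely validated.

2. Lymphatic growth factor support is inadequate. Add mature wild-type VEGF-C, which activates both VEGFR-3 and VEGFR-2, at 100 ng/mL to gel and medium from casting. Retain FGF-2 at 25 to 50 ng/mL, and replace half the medium daily.

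3. The cells need lipids or stromal factors. Try 0.5 to 1 µM sphingosine-1-phosphate on fatty acid-free albumin, with HGF at 25 to 50 ng/mL. Both keep the medium defined.

4. The gel is unfavorable. Residual thrombin can cause retraction, and dense fibrin or excess aprotinin can restrict lumen expansion. Try 2.5 mg/mL fibrinogen with 0.5 to 1 U/mL thrombin, rinse after setting, and use only enough aprotinin to preserve the gel.

One plate should distinguish these. Compare the original medium, the four drugs, added VEGF-C, VEGF-C with the lipid and HGF, VEGF-C with 5% serum, and VEGF-C in the modified gel. Use triplicates at about 2 million cells/mL, with blood cells as the positive control. The simplest condition that rescues points to the cause.

Score survival and lumens separately at 24, 48 and 72 hours, since a supplement may simply preserve solid cords. Keep some wells until day 7 to check stability and late opening, and confirm lumens in confocal cross sections. Use early-passage cells that still express PROX1, and avoid serum starvation before embedding. The drugs may mask responses to test treatments, so recheck negative results after withdrawing them at 48 hours.

If nothing works, embed dermal fibroblasts or adipose stromal cells alongside the lymphatic cells, with VEGF-C and low serum. Once tubes form reliably, withdraw components one at a time to work back toward a defined assay.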